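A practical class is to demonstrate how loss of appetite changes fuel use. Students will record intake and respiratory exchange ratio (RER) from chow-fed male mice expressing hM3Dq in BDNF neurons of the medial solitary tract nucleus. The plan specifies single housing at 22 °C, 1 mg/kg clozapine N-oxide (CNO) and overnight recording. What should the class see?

The demonstration assumes that a forceful input changes just one thing. Yet forceful inputs can recruit additional responses, and when these move the readout in the expected direction, nobody is prompted to look for them.

Here intake and RER should both fall impressively, but energy expenditure and body temperature are likely to fall too. Students would attribute to appetite a change that partly reflects general metabolic suppression.

The ordinary 1 mg/kg dose probably drives these neurons hard enough to produce a torpor-like state. Before the class, the instructor should test 0.03, 0.1, 0.3 and 1 mg/kg against vehicle, inspecting hourly expenditure and taking temperatures at 0, 2 and 24 hours. The demonstration should use the lowest effective dose that preserves both, likely near 0.03 mg/kg, even though the RER fall will be smaller.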